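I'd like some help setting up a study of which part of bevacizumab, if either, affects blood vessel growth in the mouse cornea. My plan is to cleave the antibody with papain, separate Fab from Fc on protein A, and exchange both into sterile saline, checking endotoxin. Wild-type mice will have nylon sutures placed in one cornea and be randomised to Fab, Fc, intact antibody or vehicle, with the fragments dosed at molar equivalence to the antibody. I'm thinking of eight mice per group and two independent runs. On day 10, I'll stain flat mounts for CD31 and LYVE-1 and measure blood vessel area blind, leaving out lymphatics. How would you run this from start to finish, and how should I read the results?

Bevacizumab binds mouse VEGF-A poorly, so its Fab should do little, whereas human Fc can engage mouse Fc receptors on the inflammatory cells recruited by sutures. The design can distinguish these activities if the fragments are clean and reach the tissue.

Protein A retains undigested antibody alongside Fc and can bind some VH3-derived Fabs. A few percent carryover is unlikely to reproduce a full-dose effect, and a gel readily reveals worse separation. Fab also clears faster than intact antibody, which could matter after a single injection, but repeated local dosing limits that difference.

Digest with immobilised, cysteine-activated papain, choosing the time from a small pilot. Remove the resin, collect Fab in the protein A flow-through, and promptly neutralise the eluted Fc. Polish by size exclusion, exchange into saline, filter, and check endotoxin and purity by non-reducing SDS-PAGE. Confirm that Fab still binds human VEGF, and put intact antibody into the same saline. Each 100 µg of antibody corresponds to roughly 67 µg of Fab and 33 µg of Fc, preserving two Fabs per Fc.

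Under anaesthesia and analgesia, place sutures at a fixed distance from the limbus. A reasonable starting schedule is 100 µg antibody equivalent subconjunctivally in equal volumes on day 0 and every two to three days. Predefine exclusions for lost sutures or infection. On day 10, measure CD31-positive, LYVE-1-negative vessel area as a fraction of corneal area, comparing each arm with vehicle and accounting for run.

The plan is sound, and the likeliest positive pattern is suppression by intact antibody and Fc, with Fab resembling vehicle. That would assign activity to Fc, with receptor knockouts as the follow-up. Suppression by Fab and intact antibody would suggest antigen binding and warrant testing mouse VEGF neutralisation. Activity from intact antibody alone would suggest a need for bivalency, both regions or longer exposure. If nothing works, an anti-mouse VEGF control would show whether the assay could detect inhibition.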